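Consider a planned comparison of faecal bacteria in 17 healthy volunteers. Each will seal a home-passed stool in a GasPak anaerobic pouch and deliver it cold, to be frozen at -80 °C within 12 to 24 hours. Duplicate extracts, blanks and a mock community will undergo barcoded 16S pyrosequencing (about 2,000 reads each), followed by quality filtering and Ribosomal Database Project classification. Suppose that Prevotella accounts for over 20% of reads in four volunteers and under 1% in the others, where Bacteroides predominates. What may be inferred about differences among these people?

Your samples will differ in handling as well as in donor, so I would first ask whether air exposure and 12 to 24 hours of storage could create the split. Those errors need not cancel, because delays vary and taxa respond differently, and the mock community never makes that journey. However, going from under 1% to over 20% requires more than a twentyfold relative change. Cold, sealed stool permits little growth, both genera are anaerobes, and dead cells generally retain amplifiable DNA over this period. Modest shifts are plausible, but one this large is very unlikely.

Extraction and primer biases also distort proportions, though a shared protocol should not manufacture such a gap between people. Your read depth is ample for distinguishing over 400 Prevotella reads from fewer than 20.

You can therefore infer real differences in faecal composition: four volunteers carried Prevotella-rich communities when sampled, while thirteen carried Bacteroides-dominated ones with little Prevotella. These are relative abundances, so they do not establish absolute numbers or the absence of Prevotella from the thirteen. One stool each from 17 people also cannot show that the pattern is lasting, is caused by diet, or represents two discrete types in the wider population.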